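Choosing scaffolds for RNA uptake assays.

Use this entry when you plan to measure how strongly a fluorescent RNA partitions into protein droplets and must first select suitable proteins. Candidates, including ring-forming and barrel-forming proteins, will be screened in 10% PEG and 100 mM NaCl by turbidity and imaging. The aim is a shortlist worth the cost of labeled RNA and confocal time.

1. Keep stable oligomers that aggregate under consideration. Synechocystis IM30 aggregates here, yet forms droplets when disassembled.
2. Retest them with 3 M urea in the completed mixture. This dose is established only for IM30, so confirm dissociation and core folding by light scattering and circular dichroism before adding PEG and salt.
3. Classify under the microscope at fifteen minutes, because either product looks cloudy.
4. Test an assembly-defective mutant without urea, to show that droplets do not require denaturant. If it makes them, shortlist that mutant for RNA uptake.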